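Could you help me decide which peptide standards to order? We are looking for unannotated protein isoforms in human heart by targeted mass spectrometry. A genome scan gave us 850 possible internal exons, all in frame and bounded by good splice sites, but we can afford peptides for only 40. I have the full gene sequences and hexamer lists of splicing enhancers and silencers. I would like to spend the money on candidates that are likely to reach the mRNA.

Base the order on how each candidate differs from its own introns. Real exons usually stand out locally, whereas internal motif counts also reward pseudo-exons in uniformly favorable regions.

For each list, find the fraction of positions covered in the candidate, De, omitting 3 nucleotides at each end. Find Di likewise from 100 intronic nucleotides per side, pooled, skipping the nearest 20 upstream and 6 downstream. Calculate (De − Di) / max(De, Di), using zero if both are zero. Shortlist candidates with positive enhancer and negative silencer scores. Including the flanks matters most for silencers.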